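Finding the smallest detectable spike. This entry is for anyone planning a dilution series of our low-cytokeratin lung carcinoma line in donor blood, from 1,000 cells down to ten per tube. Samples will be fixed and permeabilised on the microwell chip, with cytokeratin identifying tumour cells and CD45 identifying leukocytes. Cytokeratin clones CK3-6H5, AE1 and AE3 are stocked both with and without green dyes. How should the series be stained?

1. Choose indirect staining. For such lines in blood on microwell chips, dye-conjugated cocktails miss about nine-tenths of cells, while indirect staining detects roughly half to three-quarters.
2. Apply the unlabelled clones at 5 µg/mL for 30 minutes with 1:10 Fc block to limit nonspecific binding. Wash three times.
3. Reveal them with subclass-specific Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL for 20 minutes, including Fc block, DAPI and CD45-PE clone 5B1. This clone is IgG2a, so the secondary ignores it.
4. Wash three times, then count nucleated, cytokeratin-positive, CD45-negative cells.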